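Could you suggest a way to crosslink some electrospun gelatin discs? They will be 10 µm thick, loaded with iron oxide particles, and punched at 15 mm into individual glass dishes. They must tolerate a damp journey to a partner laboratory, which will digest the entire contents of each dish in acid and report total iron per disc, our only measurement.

Reply: Fine, water-soluble fibers can lose their shape when a fixative brings moisture with it, and gelatin over aqueous glutaraldehyde may well fuse. Where pores matter, it is spun onto a thick polyvinylpyrrolidone mat, which turns into a film, apparently absorbing water while the gelatin stays fibrous, and is later dissolved.

But fusion only spoils a result that depends on structure. Your partner will digest everything, and a fused disc holds exactly as much iron as a fibrous one. Use ordinary vapor crosslinking with no backing. Put the open dishes in a closed chamber over 25% glutaraldehyde for 90 minutes at room temperature in a fume hood, air them there, and cap them for shipping.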